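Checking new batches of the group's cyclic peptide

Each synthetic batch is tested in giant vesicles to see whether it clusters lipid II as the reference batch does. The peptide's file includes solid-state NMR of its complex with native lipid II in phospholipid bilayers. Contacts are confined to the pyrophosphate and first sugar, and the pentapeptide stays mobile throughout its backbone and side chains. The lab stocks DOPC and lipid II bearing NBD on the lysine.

Use the stocked probe. Lysine labelling can give false negatives when a ligand engages the stem, and a tail label would be called for if we had only a micelle model or a mobile side chain to go on. Here, bilayer data show that the entire stem, backbone included, is uninvolved, so the standard position is appropriate.

1. Mix DOPC with about 0.4 mol% probe, keeping it shielded from light. This amount gives a visible rim against which local enrichment stands out.
2. Electroform the vesicles in 300 mM sucrose. Make enough for all samples, so that differences between vesicle preparations are not mistaken for differences between batches.
3. Coat the slides with BSA, because vesicles tend to stick to bare glass and burst.
4. Prepare the new and reference batches at matching concentrations in 300 mM glucose, along with a well containing no peptide. The reference shows that the assay is working, and the blank reveals any patches already present.
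5. Add the vesicles gently and let them settle. The two sugars balance osmotically, while the denser sucrose carries the vesicles down to the glass.
6. Excite at 488 nm and image several fields per well with identical confocal settings. Look above and below each equator, since a single plane can miss a patch.
7. Repeat over a dilution series spanning the minimum inhibitory concentration, because one high dose could disguise a weak batch.
8. Pass the batch if it produces patches at about the same concentrations as the reference while the blank stays uniform. If only the reference works, check the new material's identity, purity and concentration.
9. Record the outcome as lipid II clustering in DOPC. Patches alone establish neither peptide oligomerisation nor how bacteria are killed.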